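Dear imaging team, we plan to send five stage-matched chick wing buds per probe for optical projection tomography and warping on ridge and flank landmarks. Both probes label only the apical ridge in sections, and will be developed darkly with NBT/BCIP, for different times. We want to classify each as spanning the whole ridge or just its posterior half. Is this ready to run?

Unequal development would complicate comparing levels, but you are only asking about extent. We also considered that your label sits in a narrow layer against a larger tissue. When imaging cannot cleanly divide such neighbours, one acquires the other's signal. Dark stain hides the ridge's autofluorescence, so your maps may well show it spreading into the mesenchyme.

That misleads when the conclusion depends on which layer expresses a gene. Your sections already answer that, and your classification concerns a large difference along the margin. A stripe that maps too deep still runs along either half the margin or all of it.

Please go ahead with the staining as planned. We will fit the anatomy, apply each warp to its signal, and return median maps from which you can score the two patterns.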